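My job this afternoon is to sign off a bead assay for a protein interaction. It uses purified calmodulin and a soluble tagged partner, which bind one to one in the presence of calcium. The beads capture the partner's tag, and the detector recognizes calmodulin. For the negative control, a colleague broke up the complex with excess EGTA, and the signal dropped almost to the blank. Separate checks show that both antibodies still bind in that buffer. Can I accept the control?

A hasty verdict could reject a sound control by borrowing a worry from vesicle assays. When two markers share a membrane containing many copies of each, mild disruption may leave several pieces that still carry both. That is probably why Tween-20 can raise a vesicle sandwich signal, and why extended sonication is the better-supported control there.

Here I have a soluble complex with one copy of each protein. Once it separates, neither piece can both attach to the bead and bind the detector. There is no way to multiply double-positive objects, so the ordinary dissociation control applies. Sonicating would only risk damaging the proteins.

I will confirm from the run sheet that the protein inputs were equal, subtract each buffer's own blank, and divide the EGTA signal by the signal with calcium. I will report that remaining fraction with the spread of the replicates. Since antibody recognition survives the treatment, I can read the drop as loss of the calcium-dependent complex and approve the control as it stands.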